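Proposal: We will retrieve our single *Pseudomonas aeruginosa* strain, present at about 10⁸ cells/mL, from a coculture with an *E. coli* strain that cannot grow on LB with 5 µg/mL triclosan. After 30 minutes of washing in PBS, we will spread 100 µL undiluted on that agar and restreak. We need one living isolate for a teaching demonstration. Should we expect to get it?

Review: Overgrowth by *E. coli* is the obvious concern, but your strain cannot grow on these plates.

More interesting is the stay in buffer before selection, since deprivation can leave cells less able to meet a later challenge. Half an hour in PBS can indeed stop many viable *P. aeruginosa* from forming colonies on LB-triclosan, for unknown reasons. That may well happen here, but it misleads only when colony numbers matter.

You need one isolate and will spread about ten million cells. Even a twentyfold loss would leave hundreds of thousands able to grow. Expect heavy growth, keep the PBS and triclosan as proposed, and restreak for a single colony.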